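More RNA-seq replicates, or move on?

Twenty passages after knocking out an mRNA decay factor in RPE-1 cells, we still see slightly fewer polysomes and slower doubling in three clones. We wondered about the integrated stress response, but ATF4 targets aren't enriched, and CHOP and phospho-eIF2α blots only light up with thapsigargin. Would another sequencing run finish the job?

Another negative run wouldn't settle it. Sustained, weak signaling can raise ATF4 translation without visibly shifting those markers, and thapsigargin tests only the strong end.

Switch to flow cytometry, with ATF4's two upstream open reading frames controlling RFP and a duplicate promoter driving GFP. Across four days, normalize each sample's median single-cell RFP/GFP to that day's vehicle-treated parental cells. Look for values reliably above 1 across clones, reversed both by ISRIB and by restoring your factor. Experience with this readout is limited, so verify that GFP loss alone isn't driving it.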